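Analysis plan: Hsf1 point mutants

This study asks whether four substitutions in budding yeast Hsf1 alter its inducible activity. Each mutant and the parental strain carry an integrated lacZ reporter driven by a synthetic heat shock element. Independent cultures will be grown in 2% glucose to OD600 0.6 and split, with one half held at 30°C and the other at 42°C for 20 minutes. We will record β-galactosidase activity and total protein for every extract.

The lacZ reporter will be the sole readout. We considered adding tagged Hsp26 or Btn2, which would be warranted in a survey of different stresses. Reporters that agree on heat can diverge elsewhere, with the synthetic element missing glucose starvation and the tagged proteins missing peroxide. Our design involves only a temperature shift during exponential growth, where any of these reporters should be adequate.

Activity will be expressed per milligram of protein. Fold induction will be the value for the heated half divided by the value for the control half of the same culture. We will compare log-transformed ratios between each mutant and the parent using Dunnett's test, treating the culture as the unit of replication. Basal and heated activities will also be reported, so that a raised baseline is not mistaken for reduced output after heating.

Since reporter performance is not consistent across laboratories, each batch must show clear induction in the parent before its mutants are interpreted. Conclusions will be stated as effects on heat induction of this reporter.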